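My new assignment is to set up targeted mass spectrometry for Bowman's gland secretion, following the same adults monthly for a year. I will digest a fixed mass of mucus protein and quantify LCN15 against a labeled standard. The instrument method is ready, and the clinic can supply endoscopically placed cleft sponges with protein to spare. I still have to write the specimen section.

With a fixed mass digested, what matters is LCN15's share of it. A perfectly positioned sponge may supply mostly respiratory protein, and no detector can fix that. Head-down lavage should raise the share about tenfold.

I will specify kneeling with the forehead down on the floor, 1 mL of 37°C saline into one nostril, a one-minute hold, and collection upon standing, followed by liquid nitrogen. This approach has had little testing, so at baseline I will sponge the opposite cleft and see which specimen is more enriched relative to respiratory mucus.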